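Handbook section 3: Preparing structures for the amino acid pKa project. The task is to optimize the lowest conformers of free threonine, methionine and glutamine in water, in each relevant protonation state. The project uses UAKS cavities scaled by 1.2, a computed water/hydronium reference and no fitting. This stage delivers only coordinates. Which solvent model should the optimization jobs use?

IEF-PCM inflates unfitted pKa values by roughly two units when it supplies the final energies in such a project. These jobs supply only coordinates, and the compensated D-PCM single points that reduce the inflation work on IEF-PCM geometries.

1. Optimize with IEF-PCM and `6-31+G*` as usual, because the later energy calculations are meant for those structures.
2. Check convergence and frequencies, so that you know each structure is a minimum.
3. Label each file by protonation state to prevent mismatched pairs, and hand over the IEF-PCM coordinates.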